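Fluffy yeast colonies turn smooth when the adhesin gene FLO11 is deleted. Many genes change expression too, possibly through feedback, although another equally smooth mutant changes few. Crediting all this to shape exaggerates its influence.

In leaves, mutations meant to deafen the bacterial enzyme ThsA to its signal can activate it, possibly because its sensor also restrains it. In both cases, one edit has unintended consequences.

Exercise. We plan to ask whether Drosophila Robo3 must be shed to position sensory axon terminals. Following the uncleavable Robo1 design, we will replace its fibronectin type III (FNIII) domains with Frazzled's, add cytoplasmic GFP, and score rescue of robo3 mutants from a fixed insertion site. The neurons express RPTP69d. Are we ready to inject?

Solution. Whole domains are being exchanged to stop one event, so their other jobs may go too. Like the FLO11 and ThsA edits, this swap has an unintended effect: in cultured cells, the chimera loses detectable binding to RPTP69d, which normally raises Robo3 surface levels. Poor rescue could be wrongly blamed on shedding. And whereas the yeast does become smooth, this chimera is still cleaved normally.

The design therefore doesn't transfer. Map Robo3's cut using different tags at each end, and try small changes there, sparing the FNIII domains where possible. Inject only candidates that show less cleavage, bind Slit and RPTP69d, and still rise at the surface with RPTP69d.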